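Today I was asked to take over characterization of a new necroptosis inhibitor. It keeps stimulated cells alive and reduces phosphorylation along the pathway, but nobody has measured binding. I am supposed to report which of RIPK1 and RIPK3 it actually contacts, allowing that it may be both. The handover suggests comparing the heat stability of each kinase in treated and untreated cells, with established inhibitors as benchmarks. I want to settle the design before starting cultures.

Cellular melting curves can stay unchanged with a real RIPK3 ligand present. GSK′872 inhibits the isolated kinase, yet its curves in mouse and human cells overlay vehicle, so I cannot use it as a benchmark there.

My RIPK3 answer must come from recombinant kinase domain of our species. I will record dye-based melts with vehicle, 30 µM GSK′872 and a compound titration, subtract the vehicle midpoint, and then check kinase inhibition. I will believe a negative only if GSK′872 both stabilizes and inhibits. Heating cells is still worthwhile for RIPK1.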